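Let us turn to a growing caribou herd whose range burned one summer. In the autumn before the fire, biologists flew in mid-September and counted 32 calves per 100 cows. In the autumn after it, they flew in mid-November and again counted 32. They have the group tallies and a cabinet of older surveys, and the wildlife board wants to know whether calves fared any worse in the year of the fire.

Most people would compare the ratios directly and find November's reassuring, since calves had longer to die. Yet observed ratios can climb despite deaths, perhaps because mothers join visible groups late, although that explanation is untested. Two months might add up to twenty or so calves per 100 cows, concealing a decline. So regress the older ratios from growth years on day and year. Subtract the daily slope times the date gap from November's ratio. Repeat at both confidence limits, include sampling error, and give the board that whole range.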